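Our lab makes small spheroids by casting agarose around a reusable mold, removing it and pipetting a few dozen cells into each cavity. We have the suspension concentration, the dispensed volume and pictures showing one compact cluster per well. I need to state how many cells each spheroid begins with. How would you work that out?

Inspect the walls before quoting a number. Unmolding can roughen them so that, non-stick as agarose is, they hold back anywhere from one cell in ten to one in two, most for days. A smoother or coated mold is no guarantee. Those proportions are not well established, so measure yours. Count about ten trial dispenses, scan several wells per batch from top to bottom at your starting time, and subtract the cells outside each cluster from the mean delivered. Without that check, concentration times volume gives only a maximum.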